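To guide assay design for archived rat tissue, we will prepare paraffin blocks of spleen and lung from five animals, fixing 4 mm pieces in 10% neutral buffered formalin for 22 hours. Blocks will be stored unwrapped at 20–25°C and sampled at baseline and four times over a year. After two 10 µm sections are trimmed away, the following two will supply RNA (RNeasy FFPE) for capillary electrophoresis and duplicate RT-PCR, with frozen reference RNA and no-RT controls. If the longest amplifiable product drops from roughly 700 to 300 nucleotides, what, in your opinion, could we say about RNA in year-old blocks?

The natural reading is that RNA deteriorates during storage at room temperature, leaving shorter usable templates after a year.

Formalin itself damages RNA, but the baseline blocks had the same fixation, so that cannot explain the later decline. A failing assay would also lose the long products from the frozen reference, and the no-RT controls would expose amplification from DNA. The more relevant question is whether the sections represent only an air-damaged face. Trimming removes the most exposed 20 µm, and although deeper tissue might fare somewhat better, these sections resemble what would routinely be taken from an archived block. Electrophoresis will also show whether the RNA has become physically shorter.

Provided the controls behave, the straightforward reading holds. Year-old spleen and lung blocks stored this way still yield amplifiable RNA, but its maximum usable length has fallen by more than half. Since 300 nucleotides is the upper limit, design assays well below it, at roughly 70–150 nucleotides, with target and reference amplicons of similar length.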